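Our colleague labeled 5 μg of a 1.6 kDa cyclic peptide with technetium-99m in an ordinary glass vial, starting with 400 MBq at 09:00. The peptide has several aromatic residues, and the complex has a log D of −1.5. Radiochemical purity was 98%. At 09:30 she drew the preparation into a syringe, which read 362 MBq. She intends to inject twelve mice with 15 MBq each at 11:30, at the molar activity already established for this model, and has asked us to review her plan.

Her plan is sound, and she can proceed with the preparation as it is.

A few micrograms of a peptide with hydrophobic residues can leave most of its activity on untreated glass, even when log D is negative. Chromatography misses that loss because it examines only the liquid. Where this happens, silanized vials and a little more peptide are worth testing. Here, however, the 362 MBq was measured after the product had left the vial, which settles the question. The usual dose calculation applies.

1. Bring the readings to the same time. With a half-life of about six hours, the starting 400 MBq had become about 378 MBq by 09:30.

2. Divide the withdrawn activity by that figure. Recovery is 362/378, or about 96%, so very little stayed behind.

3. Allow for purity and the remaining wait. The two-hour decay factor is 0.794, which leaves 362 × 0.98 × 0.794, or about 280 MBq of tracer, at 11:30. Recovery is already included in the syringe reading and must not be applied again.

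4. Compare supply with demand. Twelve injections require 180 MBq, leaving about 100 MBq for dispensing losses and delays.

5. Record the peptide dose. The batch contains 1000 × 5/1600, or about 3.1 nmol. Its molar activity is 128 GBq/μmol at 09:00 and about 96 GBq/μmol at injection, so each mouse receives roughly 0.16 nmol, or 0.25 μg.

6. Dispense as usual. Assay each dosing syringe before and after injection, note the times, and use the decay-corrected difference as the administered activity.

There is no reason to change the vial or add peptide. Either would mean reworking a formulation that already delivers enough tracer at a molar activity suited to her model.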